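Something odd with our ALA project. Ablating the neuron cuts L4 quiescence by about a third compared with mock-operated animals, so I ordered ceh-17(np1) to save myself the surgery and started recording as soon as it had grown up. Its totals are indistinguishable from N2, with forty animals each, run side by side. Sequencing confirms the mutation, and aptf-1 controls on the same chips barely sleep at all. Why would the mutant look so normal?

I'd suspect the strain's background first. The stock-center ceh-17(np1) strain also carries fln-2(ot611), and this or another variant can mask its quiescence deficit. Genotype fln-2 in the mutant, your N2 and your crossing males. Outcross, keeping np1 and losing ot611, then record beside the original stock and N2.

Meanwhile, check in your existing recordings whether sleep bouts lengthen after longer motion bouts. This relationship can be impaired even when totals look normal.

If outcrossed totals are still normal, consider two other explanations.

1. ALA retains some function. The mutation truncates its axons and reduces expression of ALA genes, but the cell survives. Silence ALA with HisCl1, or try ceh-14(ch3), which disrupts its differentiation more completely but affects other neurons and can also carry ot611.
2. Surgery may damage neighbouring cells, which mocks don't control for.

To decide, ablate ALA in outcrossed ceh-17 and N2, alongside mocks and neighbour ablations. An ALA-specific drop in both means residual function, while a drop only in N2 suggests compensation. If neighbour ablations also reduce quiescence, suspect the surgery.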